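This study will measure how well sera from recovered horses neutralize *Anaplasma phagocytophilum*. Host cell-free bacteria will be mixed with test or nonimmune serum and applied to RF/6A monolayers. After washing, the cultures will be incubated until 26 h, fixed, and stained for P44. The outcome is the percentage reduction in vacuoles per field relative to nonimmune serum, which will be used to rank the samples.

All wells, including controls, will receive chloramphenicol at 105 µM from 16 h until fixation. Otherwise, exocytosis beginning near 18 h would empty primary vacuoles and seed secondary ones, leaving counts severalfold low and no longer a direct measure of bacteria that escaped neutralization. The drug stops the bacterial protein synthesis that release requires. Neutralization will be calculated as 100 × (1 − test count ÷ control count). Because the timing rests on one strain, we will first confirm release onset by transferring hourly supernatants onto fresh cells.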